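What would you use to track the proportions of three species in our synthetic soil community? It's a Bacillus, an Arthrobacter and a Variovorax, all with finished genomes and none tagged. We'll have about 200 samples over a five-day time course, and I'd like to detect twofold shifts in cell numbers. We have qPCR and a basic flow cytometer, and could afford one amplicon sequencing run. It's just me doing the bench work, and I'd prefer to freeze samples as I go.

I'd use qPCR with one specific assay per species. It works on frozen samples, resolves twofold changes with good replication, and gives absolute abundance as well as proportions.

1. Design 80 to 150 bp amplicons in unique single-copy genes, ideally near the replication terminus to limit growth rate effects. Check for 90 to 110% efficiency and no signal from the other two species.
2. Sample a fixed volume or mass from at least four replicate communities, and freeze pellets or soil at minus 80°C.
3. Extract by bead beating in randomised batches, since Arthrobacter and Bacillus spores resist gentle lysis. In soil, spike in a fixed amount of an unrelated organism to track recovery.
4. Run duplicate SYBR reactions against genomic DNA standards, checking a few tenfold dilutions for inhibition. That means about fifteen 96-well plates, or four 384-well plates.

Before starting, freeze and extract a mixture of counted cells, alongside versions with each species doubled, to confirm that you can see the shift. Also check late cultures for spores, because poor spore lysis can look like a Bacillus decline.

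Amplicon sequencing is better if you add more species, but it gives only proportions and needs correcting for 16S copy number. Your cytometer could supply total counts from liquid cultures, though it is unlikely to separate these three reliably.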